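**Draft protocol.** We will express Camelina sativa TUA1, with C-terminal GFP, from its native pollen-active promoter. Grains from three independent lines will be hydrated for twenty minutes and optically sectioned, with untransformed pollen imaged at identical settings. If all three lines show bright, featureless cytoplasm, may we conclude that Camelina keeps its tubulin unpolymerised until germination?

**Comments.** Pollen autofluorescence is the obvious objection, but the untransformed sample will show how much of the glow is GFP.

The weaker link is letting a modified subunit speak for the native population. The right promoter puts it in the right cell, but cannot make it assemble or keep free copies from obscuring assembled ones. All three lines would share any such defect in TUA1-GFP, so their agreement could persuade you that grains full of microtubules have none.

In Arabidopsis, even natively expressed pollen tubulins can appear diffuse when tagged, although antibodies show arrays in grains. Neither explanation above has been demonstrated, and not every lab gets the same result. A tagged MAP4 microtubule-binding domain (MBD) can reveal those arrays, but both the problem and the remedy need testing in Camelina.

1. Stain wild-type grains with anti-β-tubulin at twenty minutes. Filaments would refute the proposed conclusion.
2. For live imaging, build LAT52::mEGFP-MBD and make a moderately bright line homozygous.
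3. Confirm normal germination, tube growth and seed set.
4. Accept the line only if both grains and tubes resemble the stained wild type, without excess bundling.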